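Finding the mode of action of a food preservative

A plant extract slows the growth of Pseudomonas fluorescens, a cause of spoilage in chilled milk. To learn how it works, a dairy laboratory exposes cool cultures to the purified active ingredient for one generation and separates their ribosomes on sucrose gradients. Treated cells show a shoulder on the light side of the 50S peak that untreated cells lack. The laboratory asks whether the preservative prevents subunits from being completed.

Establish when the particle appears, what it contains and whether it matures before calling it a precursor. Position is insufficient, because drugs with unrelated targets can add peaks. In E. coli, about one doubling in vancomycin at 15°C can yield material near 40S, where true large-subunit precursors run. Lysis is a possible cause. The evidence is narrow and may not extend to Pseudomonas, so let your own controls decide.

1. Determine minimum inhibitory concentrations (MICs) and doubling time at your working temperature. At every time point, include vehicle, a cell-wall inhibitor and a translation inhibitor. The last can create abnormal particles within an hour, probably by restricting ribosomal protein supply.

2. Supply [14C]-uridine with the drug. Harvest at about 1%, 15% and 100% of a doubling, recording radioactivity and A260. Timing matters greatly, since a peak that emerges only late may be damage.

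3. Follow turbidity and RNA release. If cells lyse or the cell-wall control gains a peak, rely on earlier harvests.

4. Measure 5′ processing by primer extension, calculating immature/total for each rRNA. Compare matching vehicle fractions, since over a third of the 16S in a healthy 30S peak can be unprocessed, against very little in 70S. Assign peaks to subunits from absolute 16S and 23S amounts.

5. Quantify proteins by mass spectrometry against 15N-labeled ribosomes. Absent late-binding proteins fit either degradation or incomplete assembly, so also seek factors such as RbfA and DeaD.

6. Wash out the drug and add a 1000-fold excess of unlabeled uridine. Productive precursors pass their label to mature particles, which can take a few hours in the cold. Chase a vehicle culture too, because leftover label can enter ribosomes for roughly half an hour.

7. Claim direct inhibition of assembly only if bulk translation, cell-free translation and ribosomal protein synthesis remain intact above the MIC.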